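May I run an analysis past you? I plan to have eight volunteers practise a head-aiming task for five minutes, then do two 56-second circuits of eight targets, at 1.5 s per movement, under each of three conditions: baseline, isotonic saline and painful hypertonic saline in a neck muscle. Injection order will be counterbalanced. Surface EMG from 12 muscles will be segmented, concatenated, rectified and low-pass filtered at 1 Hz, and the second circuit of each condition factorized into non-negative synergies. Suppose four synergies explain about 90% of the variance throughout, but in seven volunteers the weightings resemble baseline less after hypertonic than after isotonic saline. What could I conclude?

I start from what synergy analysis relies on. It grew up on limb movements with clear bursts, and it needs envelopes that vary enough to reveal which muscles act together. Slow head aiming gives weaker, more tonic signals, so I wonder whether a 1 Hz filter leaves enough structure. Movements lasting 1.5 seconds put their main modulation at roughly 0.3 to 0.7 Hz, which mostly survives, and eight directions supply variety. Applying the same linear filter to every envelope also smooths the activations without changing the underlying weightings. It may merge brief events and flatter the 90% figure, but it does so in every condition.

Next I ask whether weak signals, crosstalk or continued learning could make the weightings wander. They could, but they would have to do so more after hypertonic saline. The isotonic comparison shares the needle, volume and recording setup, and counterbalancing spreads practice and fatigue across both injections. Lingering pain in those given hypertonic saline first would tend to shrink the contrast.

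My remaining concern is how widespread the change is. If the injected muscle is recorded, a large change in that channel alone could reduce similarity, particularly for a synergy it dominates. That would narrow the interpretation, and I can check it by repeating the comparison without that channel.

I would conclude that painful saline probably alters how neck muscles are combined during aiming, beyond the effect of injection itself, while control remains about equally low-dimensional. There is no conflict between those findings, because four different synergies can explain just as much variance as the original four. The strength of the claim rests on the size of the paired differences, since seven of eight alone is only suggestive. I would describe it as altered muscle coordination, without claiming that fixed neural modules have been rewired.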